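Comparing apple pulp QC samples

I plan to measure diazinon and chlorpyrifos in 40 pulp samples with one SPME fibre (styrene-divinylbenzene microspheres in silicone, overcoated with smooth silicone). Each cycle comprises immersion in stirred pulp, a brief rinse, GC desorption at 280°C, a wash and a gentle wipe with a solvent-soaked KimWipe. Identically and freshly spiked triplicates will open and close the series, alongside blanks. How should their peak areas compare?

In this fibre, the styrene-divinylbenzene microspheres provide much of the sorptive capacity, and the pesticides reach them by diffusing through the silicone. The smooth outer layer keeps pulp away from the particles and gives sugars, pectin and cell debris little to cling to. The brief rinse removes most of that material before it can bake on in the injector, desorption at 280°C releases the pesticides, and the wash and wipe clear the remaining film. Each sample should therefore meet nearly the same surface.

Could nearly fifty wipes wear the coating enough to cause drift? They would have to remove an appreciable part of the overcoat, changing the uptake rate, or tear through it and dislodge microspheres. A gentle pass with wet tissue puts very little shear on cured silicone, which is elastic, and the particles are embedded beneath it. Any slight swelling from the solvent reverses as it evaporates. Wear on that scale is unlikely over a series this short, and the wiping helps keep the response steady by preventing fouling, which is the main reason fibres deteriorate in fruit pulp.

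The other conditions also favour agreement. Both sets of controls are freshly spiked in the same way, so neither has had longer to degrade or bind to the solids, and 280°C is within the normal working range for this type of coating.

The closing triplicates should give essentially the same peak areas as the opening ones for each pesticide, within ordinary SPME repeatability of roughly 5–15%, with no meaningful downward or upward trend. Diazinon and chlorpyrifos need not match each other, since their uptake and detector responses differ, and the blanks should show little or no carryover. Divide the closing mean by the opening mean for each compound. A ratio near 1, within the scatter of the triplicates, supports using the one fibre and one calibration for all 40 samples.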